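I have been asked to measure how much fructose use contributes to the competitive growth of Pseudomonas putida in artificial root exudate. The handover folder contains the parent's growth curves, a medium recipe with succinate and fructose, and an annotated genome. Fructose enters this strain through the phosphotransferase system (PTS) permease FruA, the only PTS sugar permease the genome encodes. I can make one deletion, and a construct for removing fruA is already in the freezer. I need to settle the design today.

A transporter deletion can mislead when another PTS permease admits the same sugar and feeds the surviving enzymes. In a bacterium with several such permeases, I would spend my deletion on a pathway-specific enzyme and measure sugar sensitivity separately. Here, though, FruA has no fellow permease to cover for it, so that reason to change targets is absent. I will use the freezer construct, confirm as usual that the mutant fails to grow on fructose alone, and compete it against the parent in exudate with and without fructose.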